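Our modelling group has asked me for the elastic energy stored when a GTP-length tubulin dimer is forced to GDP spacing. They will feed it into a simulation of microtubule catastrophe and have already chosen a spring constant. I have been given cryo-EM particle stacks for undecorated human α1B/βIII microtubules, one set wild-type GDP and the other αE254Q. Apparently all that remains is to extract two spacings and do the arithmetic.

The spacing of a mutant lattice reflects the mutation as well as the nucleotide. Pure Q lies only about 0.8 Å above GDP, while the best cap estimate is about 1.7 Å. Since my energy is E = ½k(Δx)², using these stacks would probably make it four to five times too small. Q's excessive growth, nucleation and curvature give me further reasons to distrust it.

So my first task is at the bench. I will copolymerize Q with αE254N, beginning at 20:80 and 10 µM total. I will scan 5–30% Q, fit plus-end velocities to a saturating exponential, and keep the ratio that reproduces wild-type growth with straight filaments and continuous EB3 signal. I will accept it only if nucleation, bending stiffness and protofilament counts also look normal.

Then Δx is the rise from an unsymmetrized, EB3-free, 13-protofilament map of that blend, minus the GDP rise. The native cap has not been resolved at this level, so I will ask the modellers to test how their conclusions change as Δx varies.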